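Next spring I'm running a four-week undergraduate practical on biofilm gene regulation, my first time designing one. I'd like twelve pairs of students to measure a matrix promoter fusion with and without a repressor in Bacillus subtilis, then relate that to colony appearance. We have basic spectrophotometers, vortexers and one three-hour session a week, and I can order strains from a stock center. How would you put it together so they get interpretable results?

I'd compare a PepsA-lacZ fusion at amyE in wild type and a sinR mutant. The effect is large, Miller assays suit your equipment, and the mutant's colonies are strikingly wrinkled.

The catch is that sinR mutants clump, which ruins OD readings, and vortexing won't fix it. Use four reporter strains: wild type, sinR, epsH and sinR epsH. The epsH pair disperses well for measurements, while all four together show that the wrinkling needs polysaccharide.

Ask the Bacillus Genetic Stock Center about strains in NCIB 3610 or its transformable derivative DK1042, since 168 makes poor biofilms. Allow a couple of months to request or build missing combinations.

- In week 1, students make predictions, practice the assay, and spot 3 µl of each strain on MSgg agar, or the simpler LB with 1% glycerol and 0.1 mM manganese sulfate. Incubate at 30 °C for three days, then photograph and refrigerate.
- In week 2, they score colonies and harvest cultures you've grown to early stationary phase in the same medium, recording OD600 and freezing 1 ml pellets.
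- In week 3, they lyse pellets in 1 ml Z buffer with 0.2 mg/ml lysozyme for 15 minutes at 30 °C, add 0.2 ml of 4 mg/ml ONPG, and time the reaction until pale yellow. They stop it with 0.5 ml of 1 M sodium carbonate, spin and read A420.
- In week 4, they pool Miller units and explain why the double mutant has high expression without wrinkles.

Have every pair assay the epsH pair in duplicate, plus a control without lacZ, drawing on at least three independent cultures across the class. Without a centrifuge, assay culture directly and correct for scattering with A550.

Pilot everything once to find dilutions that turn yellow in 5 to 30 minutes, and keep spare pellets and photographs. Assay all four strains in that pilot, lysing thoroughly and normalizing to total protein, since blocking polysaccharide synthesis may change a regulator's effect on the promoter. I'd expect strong repression in both backgrounds, but if the sizes differ, give students the matrix-producing pair's numbers to relate to wrinkling. Dry all plates equally, because moisture strongly affects wrinkling.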